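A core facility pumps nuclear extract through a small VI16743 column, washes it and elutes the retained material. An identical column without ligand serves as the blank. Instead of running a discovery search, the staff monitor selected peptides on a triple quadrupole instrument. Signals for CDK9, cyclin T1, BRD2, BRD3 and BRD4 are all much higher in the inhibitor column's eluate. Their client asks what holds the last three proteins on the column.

Each signal above the blank sums ligand-bound protein and protein carried by partners. CDK9 binds the column regardless, so its signal cannot apportion that sum. Carriage through BRD4's C-terminal motif predicts BRD4 alone, since BRD2 and BRD3 lack it. Bromodomain binding predicts all three, the pattern that diverse kinase inhibitors give even without obvious acetyl-lysine mimics. Therefore report all three as putative direct binders. Enrichment is not proof, so titrate BET and CDK9 inhibitors separately into the extract. Direct binders should disappear with the former and remain when the latter displaces CDK9.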